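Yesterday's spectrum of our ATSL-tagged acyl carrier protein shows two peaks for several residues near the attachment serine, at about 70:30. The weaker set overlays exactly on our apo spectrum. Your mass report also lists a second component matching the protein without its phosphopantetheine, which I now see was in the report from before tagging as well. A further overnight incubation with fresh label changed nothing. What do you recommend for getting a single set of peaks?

Complete the conversion to holo, then retag. About 30% of your protein is apo and lacks the phosphopantetheine thiol, so more label cannot help.

To rescue this batch, strip the tag with 5 mM DTT, then incubate 50 to 100 µM protein with 1 to 2 µM Sfp, 0.5 mM fresh CoA and 10 mM magnesium chloride at pH 7.5. Allow two to four hours at 25 to 30 °C, continuing until LC-MS shows no apo.

Repurify to remove Sfp, CoA and DTT, since free thiols consume label. Promptly add a tenfold excess of label, incubate overnight, desalt and confirm the mass. If conversion stalls, try fresh Sfp or separate the forms on a shallow anion exchange gradient.

For a PRE reference, I'd retag with MTSL, record, then reduce with five equivalents of ascorbate. ATSL itself can sometimes double peaks, probably by docking the arm in two ways, so recheck the HSQC if you keep it.

Check any MTSL sample from this batch too, because apo protein will make its PREs look weaker.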